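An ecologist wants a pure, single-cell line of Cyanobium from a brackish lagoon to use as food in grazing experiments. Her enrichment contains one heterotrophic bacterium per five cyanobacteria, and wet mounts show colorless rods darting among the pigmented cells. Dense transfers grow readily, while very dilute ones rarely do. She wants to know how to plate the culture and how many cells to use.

Darting rods alongside failed dilute transfers suggest that the bacteria both travel and provide support. In soft agar they could reach any colony, however well separated.

Begin with the inoculum. Independently dispersed cells enter drops in Poisson numbers, with mean λ equal to concentration times volume. With r heterotrophs per cyanobacterium, a fraction exp(−λr) of drops starts clean. For 10 µL at 125 cells/mL, λ = 1.25, so r = 0.2 gives 78%.

That fraction is useful only if nothing moves afterward. Therefore, spot onto a freshly laid 0.2 µm filter and dry the drops completely.

Clean cells have also lost their support. Therefore, the filter should rest on 0.3% agarose medium holding 100,000 live helper bacteria/mL, allowing chemical exchange without contact.

Finally, if each cell founds a colony, spots average λ colonies and exp(−λ), here 29%, remain empty. Agreement supports single-cell origin, while a large shortfall leaves it uncertain.

This approach comes from marine Synechococcus and Prochlorococcus, so check that Cyanobium grows in separate undiluted spots, and verify picks by broth tests and DNA staining.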